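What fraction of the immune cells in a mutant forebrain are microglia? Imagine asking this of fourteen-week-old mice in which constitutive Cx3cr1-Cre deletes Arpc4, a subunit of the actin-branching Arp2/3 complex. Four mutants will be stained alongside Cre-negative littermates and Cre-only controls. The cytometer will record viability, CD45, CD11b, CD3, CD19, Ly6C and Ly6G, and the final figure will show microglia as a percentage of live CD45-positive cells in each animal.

Begin with how a cell enters the numerator. Conventionally, it must be both CD45-low and CD11b-high. In adult mice with this deletion, microglia turn reactive yet remain CD45-low, and they separate into CD11b-high and markedly CD11b-low populations.

Call those counts H and L, and let T be all live, single CD45-positive cells. The conventional gate returns H/T, whereas the two populations together make up (H + L)/T. The missing L cells still sit in the denominator, so dim staining reads as a shortage of cells.

It follows that CD11b must be measured without deciding who gets counted. From the live CD45-positive singlets, remove cells bearing CD3, CD19, Ly6C or Ly6G. Plot the remainder over the entire CD11b axis beside the controls, comparing CD45 as well. To find background, first try a tube lacking only the CD11b antibody.

The dim cells could be altered microglia or macrophages from blood or brain borders, which is a reason to list them separately. Report H/T, L/T and both populations' marker intensities for every mouse.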